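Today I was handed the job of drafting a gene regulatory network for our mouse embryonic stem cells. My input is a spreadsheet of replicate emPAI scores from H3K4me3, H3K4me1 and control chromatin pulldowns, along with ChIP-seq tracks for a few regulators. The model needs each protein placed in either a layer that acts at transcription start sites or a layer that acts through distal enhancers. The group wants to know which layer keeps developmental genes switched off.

A quick sort by the larger score would probably put PRC2 in the distal layer, and I would wrongly conclude that it silences developmental genes from enhancers. It binds bivalent promoters, but the pulldowns see its whole footprint, including wide flanks with little of either mark. I should expect a near draw that H3K4me1 narrowly wins. Matching replicates would only repeat that bias.

My priority is therefore to flag all PRC1 and PRC2 components by name and withhold them from automatic placement, even if PRC1 comes out on the promoter side. I will place them using direct binding evidence.

For the rest, I will average replicates, keep those at least fivefold over control, and assign layers from H3K4me3/H3K4me1, leaving ratios near one unassigned.

How near is near? No general threshold is established, and the evidence covers few conditions. I will correlate our binned tracks with both marks, look across full domains and several kilobases beyond, and take my cutoff from the miscalls. I also need each layer's accuracy with and without Polycomb before fitting anything.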